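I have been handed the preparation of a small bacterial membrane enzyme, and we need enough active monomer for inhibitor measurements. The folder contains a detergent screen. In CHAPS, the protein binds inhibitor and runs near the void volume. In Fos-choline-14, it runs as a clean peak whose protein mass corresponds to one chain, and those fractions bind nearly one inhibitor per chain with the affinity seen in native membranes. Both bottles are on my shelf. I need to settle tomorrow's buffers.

Do I need both bottles? I would if Fos-choline-14 gave dead monomers and activity survived only in the CHAPS oligomers. Then I would try 0.1% CHAPS alongside at least as much Fos-choline-14, avoiding a CHAPS excess that could cluster the protein again.

Here, though, the Fos-choline-14 monomers already bind at almost full occupancy and normal affinity. There is nothing for CHAPS to rescue. I will use Fos-choline-14 alone at the screened concentration, collect the usual peak and confirm binding on the finished batch.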